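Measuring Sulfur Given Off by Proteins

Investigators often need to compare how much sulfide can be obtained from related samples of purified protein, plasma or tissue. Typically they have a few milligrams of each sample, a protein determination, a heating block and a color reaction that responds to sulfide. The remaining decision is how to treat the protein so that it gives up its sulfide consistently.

Although adding a reductant seems natural, hot alkali is sufficient. Omit ascorbate, which greatly diminishes the yield in NaOH at 80 °C by an unknown mechanism.

Bring about 0.5 mg protein to 0.2 M trisodium phosphate, 0.12 M SDS and 38 mm-scale zinc acetate, meaning a final concentration of 38 mM. Phosphate gives better reproducibility than NaOH, SDS keeps protein dissolved, and zinc captures sulfide as it forms. Shake the sealed mixture at 95 °C for a full 45 minutes before assaying the washed pellet. At 80 °C, begin with 60 minutes and find the plateau experimentally.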